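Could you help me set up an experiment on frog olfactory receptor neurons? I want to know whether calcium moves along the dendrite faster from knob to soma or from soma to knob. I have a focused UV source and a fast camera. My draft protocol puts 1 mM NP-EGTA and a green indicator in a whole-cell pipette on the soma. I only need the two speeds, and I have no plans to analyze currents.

Leave the pipette out. It would wash away the neuron's own buffers while feeding fresh calcium-binding cage into one end of your measurement path. Signals can then appear slower, particularly toward the electrode, probably because the incoming cage captures them. Knowing the concentrations does not compensate for that.

Dissolve NP-EGTA AM and Fluo-4 AM at 4 mM in DMSO. The mammalian recipe uses each freshly diluted to 20 µM with 250 µM sulfinpyrazone for 40 minutes, in DMEM at 37°C. For frog cells, substitute amphibian saline and a temperature they tolerate, and expect to adjust dose and time. Rinse three times and image promptly.

Flash either end of an unpatched dendrite with a roughly 5 µm spot. Begin around 5 ms and stop increasing once the opposite end responds. Normalize each pixel's fluorescence change to its preflash mean, then take speed as the slope of distance versus half-rise time. Match loading batch and response size between directions.

The evidence for this artifact is limited and comes from hair cells, so run a separate patched group if you want its size in your neurons.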